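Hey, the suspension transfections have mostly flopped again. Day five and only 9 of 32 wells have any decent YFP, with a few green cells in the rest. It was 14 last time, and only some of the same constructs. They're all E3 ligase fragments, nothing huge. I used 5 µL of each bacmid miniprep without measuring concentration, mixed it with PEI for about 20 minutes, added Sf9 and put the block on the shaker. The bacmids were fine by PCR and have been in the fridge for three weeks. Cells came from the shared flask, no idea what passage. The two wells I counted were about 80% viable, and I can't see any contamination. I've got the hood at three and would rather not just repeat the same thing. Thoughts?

My best bet is marginal DNA delivery, since the successes change between runs. Unmeasured minipreps give every well a different DNA to PEI ratio. Cell condition comes next, then settling in the block and bacmid deterioration, which PCR won't reveal.

Before three, measure the DNA, treating NanoDrop readings as rough because RNA inflates them. Count the shared flask too. You want log-phase cells at about 1.5 to 3 million/mL and over 95% viability, so borrow a healthier culture if needed.

Also look for sediment right after stopping the shaker, since swollen, infected Sf9 can settle at speeds that suit healthy cells. For 0.5 to 1 mL in 2-mL round, U-bottom wells on a 3-mm orbit, use about 1,200 rpm, including for amplification. Other setups need their own speed check.

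Today, try two good and two failed constructs at 1 million cells/mL, with 1 µg bacmid per mL and PEI at 2:1 and 4:1 by mass. Use a fresh PEI aliquot, form complexes in PBS and pipette gently. Duplicate with someone else's cells, and run the same DNAs on adherent cells with Cellfectin II or FuGENE HD. Rescue by the ratio or reagent points to delivery, though adherent cells also bypass poor mixing, and rescue by borrowed cells points to the flask. Reprep any bacmid that fails everywhere, and use the adherent method if PEI stays patchy.

Don't discard the current block, because those few green cells are probably making virus. Harvest the nine good wells, and pass about 100 µL of each weak supernatant onto 2 mL of fresh cells. Many may light up in three or four days, saving you the repeat.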